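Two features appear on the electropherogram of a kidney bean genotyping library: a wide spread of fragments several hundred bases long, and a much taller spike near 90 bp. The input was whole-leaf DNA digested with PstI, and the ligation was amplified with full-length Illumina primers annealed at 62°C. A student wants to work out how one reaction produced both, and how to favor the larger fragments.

A proper library molecule's length equals its insert plus both adapter ends. Anything shorter seems to be dimer, but only if plant DNA needs adapters to amplify. Partial primer annealing removes that requirement. In bean, the 90 bp product most likely depends on mitochondrial DNA, though this priming mechanism is unproven.

Two remedies follow. Remove the template by lysing organelles with buffered 0.5% Triton X-100 and extracting DNA from pelleted nuclei. Destabilize partial matches by combining annealing and extension at 72°C. On an unselected trace, the spike should recede while the spread persists.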